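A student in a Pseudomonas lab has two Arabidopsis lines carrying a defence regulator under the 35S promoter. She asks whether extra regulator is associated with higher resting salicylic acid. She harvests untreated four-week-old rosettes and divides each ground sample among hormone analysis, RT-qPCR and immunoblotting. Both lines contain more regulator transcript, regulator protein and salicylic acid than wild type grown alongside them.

**When can healthy leaves misrepresent overexpression?**

They can mislead when the phenotype comes from infected tissue. Pseudomonas infiltration may lower, raise or spare 35S output, and may induce the native gene. Findings vary inexplicably between labs, so infection experiments need their own expression check.

**Does that concern apply here?**

No. Her plants were untreated, and expression and hormone were measured in the same samples.

**How should she proceed?**

She should compare each line with untreated wild type as usual, and report that overexpression accompanies higher resting salicylic acid.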